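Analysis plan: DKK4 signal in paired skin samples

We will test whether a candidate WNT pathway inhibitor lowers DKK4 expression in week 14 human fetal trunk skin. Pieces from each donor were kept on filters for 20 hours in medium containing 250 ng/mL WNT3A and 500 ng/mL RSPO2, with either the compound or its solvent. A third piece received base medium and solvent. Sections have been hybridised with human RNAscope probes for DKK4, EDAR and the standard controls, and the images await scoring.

DKK4 dot counts will serve as the primary outcome. They would be unsuitable in uncultured human fetal skin, where even placodes sit at background and a decrease could not be seen. Both arms of this comparison received WNT3A and RSPO2, which induce DKK4 to readily detectable levels, so ordinary paired quantification applies.

1. We will exclude sections that fail the housekeeping or negative probe checks, and record exclusions by treatment, since a toxic compound could degrade RNA.
2. A scorer blind to treatment will outline the epidermis, mark placodes by EDAR and count DKK4 dots per cell using fixed thresholds.
3. Counts will be averaged to one value per donor and condition.
4. We will confirm the expected induction by comparing the ligand-plus-solvent piece with the base-medium piece, which should stain weakly.
5. We will estimate the within-donor difference between compound and solvent in the ligand-treated pieces, with a 95% confidence interval.

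Lower DKK4 with preserved housekeeping signal will be read as suppression of the induced response. The conclusion will apply to stimulated explants.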